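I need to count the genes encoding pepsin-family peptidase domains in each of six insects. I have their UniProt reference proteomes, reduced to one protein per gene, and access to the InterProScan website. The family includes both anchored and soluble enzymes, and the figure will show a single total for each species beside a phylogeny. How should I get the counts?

Splice isoforms often inflate such totals, but keeping one protein per gene has dealt with that.

Your queries are all database entries, for which a server may return stored results with some analyses missing. Around 2013, online InterProScan could omit transmembrane helices for exact UniProt matches unless a residue was changed, probably because licensed predictors weren't stored. Anchored enzymes then looked soluble.

That might happen in your output too, but it only misleads someone whose answer depends on the helices. Domain matches aren't implicated, and a protease adds one to your total whether or not its anchor is displayed.

Submit the sequences unchanged, with the usual settings and the same InterPro release for all six species. Filter for the peptidase family A1 domain, collapse multiple hits to the same protein, and count the distinct genes in each insect.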